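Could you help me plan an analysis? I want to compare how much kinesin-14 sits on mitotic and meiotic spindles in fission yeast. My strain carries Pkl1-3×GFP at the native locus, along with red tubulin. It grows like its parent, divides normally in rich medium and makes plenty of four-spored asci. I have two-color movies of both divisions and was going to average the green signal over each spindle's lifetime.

Your signal comes from a fusion that must also do the motor's job, and despite those controls, you should expect partial failure in meiosis I. Pkl1-3×GFP gives shorter metaphase spindles, prolonged metaphase and anaphase protrusions in essentially every zygote, yet spores still form. A lifetime average would include those abnormal stages.

Film tagged and untagged strains through spindle breakdown in rich-medium mitosis, mating-medium mitosis and meiosis I. Compare length, duration, velocity and protrusions phase by phase. Measure GFP relative to tubulin only where the strains match, probably one minute before the metaphase plateau.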